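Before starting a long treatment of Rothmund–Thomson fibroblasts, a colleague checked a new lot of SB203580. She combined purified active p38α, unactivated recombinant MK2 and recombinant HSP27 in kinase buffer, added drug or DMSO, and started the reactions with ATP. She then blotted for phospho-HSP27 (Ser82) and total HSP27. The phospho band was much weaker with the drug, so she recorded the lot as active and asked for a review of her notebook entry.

HSP27 lies two steps below p38, so its phosphorylation reports p38 activity only when the phosphate arrives by way of MK2. Cells contain other kinases that can modify Ser82. In Rothmund–Thomson fibroblasts grown continuously in SB203580, the band can stay strong despite successful inhibition, and those lysates are better judged by loss of the upper, activated band of total MK2.

Her reactions, however, were assembled from purified proteins. The only kinases in the tube were p38α and MK2, which leaves no alternative route to Ser82. Phospho-HSP27 is the right readout, and the review can follow the ordinary steps.

1. Confirm that both reactions received the same amounts of each protein, ATP and DMSO, so that the drug was the only difference.
2. Confirm that the drug went in before the ATP. Any MK2 activated beforehand would keep phosphorylating HSP27 after p38 was blocked. Her order of addition was correct.
3. Check that the reactions ran for the same time at the same temperature and were stopped in the same way.
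4. Look for a control without p38α, and run one if it is missing. It shows the background from the MK2 preparation and the antibody.
5. Measure the bands on an unsaturated exposure, divide phospho-HSP27 by total HSP27, and subtract the corresponding value for the background control.
6. Compare the drug reaction with the DMSO reaction. A clear, repeatable decrease shows that the lot inhibits the cascade.

Provided these routine checks are in order, her conclusion stands, and an MK2 blot is not needed to support it. The entry should include the lot number and the concentrations of drug and ATP, because SB203580 competes with ATP and its apparent potency depends on how much is present. The lot can then be signed off as active.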